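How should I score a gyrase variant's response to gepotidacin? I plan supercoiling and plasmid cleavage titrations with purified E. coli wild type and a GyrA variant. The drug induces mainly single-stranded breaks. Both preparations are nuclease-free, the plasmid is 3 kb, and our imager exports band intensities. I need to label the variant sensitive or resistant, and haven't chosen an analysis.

Most people would first fret about contaminating nuclease nicking the plasmid, but your preparations are free of it.

Think instead about what your fitting software will treat as 100%. If each sample supplies its own reference, a loss affecting both signal and reference can cancel or even resemble a gain. In a virus-free influenza assay, for instance, adding polymerase can lower a reporter's light output yet raise its normalised score, since the reference reading also falls.

For you, that reference is each enzyme's maximal cleavage, which defines the half-maximal concentration, CC50. A resistant variant can have a collapsed maximum, a CC50 below wild type's and an ordinary catalytic IC50. Reporting just those concentrations would give it the wrong label.

Base the call on the baseline-subtracted plateau too. Check drug-free activity, then titrate to saturation at matched enzyme and DNA concentrations. For this drug, quantify the nicked band as a percentage of input DNA, without rescaling either curve. Fit

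cleavage = baseline + A × c^h / (CC50^h + c^h),

where c is drug concentration, h is the Hill slope and the baseline is that enzyme's drug-free nicking. Report A(variant)/A(wild type) with replicate uncertainty, and distrust CC50 if A is tiny. A markedly smaller A or higher CC50 supports resistance. Use "sensitive" only when both plateau and potency hold up.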